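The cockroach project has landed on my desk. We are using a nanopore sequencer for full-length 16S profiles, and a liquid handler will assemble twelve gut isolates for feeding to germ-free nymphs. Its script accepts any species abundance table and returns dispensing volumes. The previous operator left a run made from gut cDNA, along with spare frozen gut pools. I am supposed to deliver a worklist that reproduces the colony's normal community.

Longer reads should help me match isolates, but they do not change what went into the library. This run reflects ribosomes, whose number per cell depends on species and physiological state. Its top species may be inflated, or may not be the most numerous at all. The robot would faithfully dispense that distortion, and otherwise helpful bacteria in bad ratios can leave survival below germ-free levels.

My first task is to rerun the spare pools using bead-beaten DNA. For the worklist, each volume will equal the final volume multiplied by that member's mean DNA abundance, divided by the total for all included members. I will include more isolates if the leader ends up far above its surveyed range. Every source well needs the same viable density in nutrient-free buffer, with the overall dose based on feeding-substrate plate counts.

DNA has its own copy-number and dead-cell errors, and experience differs among laboratories. Before releasing the worklist, I will test nymph survival and weight in replicate containers against natural-community and germ-free controls, and culture guts to see what established.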